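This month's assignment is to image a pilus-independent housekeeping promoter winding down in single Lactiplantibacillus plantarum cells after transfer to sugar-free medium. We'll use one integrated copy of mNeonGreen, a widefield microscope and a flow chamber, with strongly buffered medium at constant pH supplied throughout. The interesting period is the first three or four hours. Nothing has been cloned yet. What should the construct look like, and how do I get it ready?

With a lactic acid bacterium everyone asks about acidified medium dimming the fluorophore, but the buffered flow should prevent that.

I'm more occupied by having to shorten a protein's life when there is only one gene copy supplying it. An untagged reporter would linger after the promoter stopped. A tagged one is removed all the time, including while I need it bright, and the penalty can be far steeper than turnover calculations indicate. Nor can I assume that a tag counted as moderate in E. coli is moderate elsewhere. If I default to ASV and it proves too harsh, fed and starved cells will both look blank, and I'll lose the very transition I'm after.

S. pyogenes shows how this can go. Its single-copy mNeonGreen is close to invisible by widefield with ASV. With LDD, the variant people use as a stable control, cells stay visible and about half the signal goes within three hours of halting translation. That evidence is narrow and the dimness is unexplained, so I can't promise the same in my organism.

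I'll start with L. plantarum's own full ssrA tag ending in LDD, derive ASV by PCR, and integrate untagged and promoterless controls at the same position. Growing cells must clearly beat the promoterless strain, starting at 100× and 300 ms. Then I'll block translation with a drug that this strain is susceptible to, beside a solvent control, and read fluorescence hourly. If LDD is visible and loses something like half within my window, that's the construct I'll use.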